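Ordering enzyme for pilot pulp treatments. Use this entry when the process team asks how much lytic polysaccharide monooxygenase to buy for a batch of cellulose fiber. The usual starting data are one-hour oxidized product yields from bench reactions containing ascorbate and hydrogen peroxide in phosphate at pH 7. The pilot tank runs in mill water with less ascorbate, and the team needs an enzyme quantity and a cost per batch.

1. Repeat the bench reaction as a full time course in phosphate, MOPS and mill water at matched pH and temperature. Phosphate hastens inactivation of some LPMOs, so scaling its yields directly could inflate the order.

2. Extract initial rate and total turnover separately. Speed can be unchanged while lifetime falls, which rules out a single correction factor.

3. Add fresh enzyme when a curve stalls with peroxide remaining. Renewed consumption indicates inactivation. A plateau caused by exhausted peroxide gives only a lower bound on lifetime turnover.

4. Vary ascorbate (25–800 µM) and fiber loading independently, including pilot levels. Phosphate can slow copper reduction roughly tenfold, but this reduces output only when re-reduction becomes limiting. Suspect that if the difference between media grows as either falls.

5. Calculate minimum moles of enzyme as required moles of cleavages divided by lifetime turnover under pilot conditions. Check that the rate fits the batch time, then convert to mass and price.

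6. Repeat for each new enzyme, because evidence is limited and some are barely affected.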